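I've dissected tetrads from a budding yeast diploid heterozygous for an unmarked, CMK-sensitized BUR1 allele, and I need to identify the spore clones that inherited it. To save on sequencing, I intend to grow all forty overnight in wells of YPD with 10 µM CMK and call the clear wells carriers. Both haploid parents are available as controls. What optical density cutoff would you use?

The overnight incubation on one dose is what stands out. Bur1 activity can start recovering in liquid within one cell cycle, so carriers may turn cloudy too. Agar can keep them arrested for days.

Spot matched threefold dilutions, down to single colonies, on 10 µM CMK and 0.1% DMSO plates. After two to three days at 30°C, choose clones that grow well only on DMSO. Any liquid follow-up calls for measuring substrate phosphorylation at 15 minutes or redosing every 20–30 minutes. Labs' findings differ, so check the assay on both parents first.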